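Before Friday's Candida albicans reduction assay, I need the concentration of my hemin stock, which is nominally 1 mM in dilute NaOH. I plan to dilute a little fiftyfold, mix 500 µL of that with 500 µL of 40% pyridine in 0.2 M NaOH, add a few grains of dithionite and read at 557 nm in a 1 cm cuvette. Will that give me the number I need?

Your sample is a cell-free stock that you will reduce completely, so the usual equal-volume method is right. The upward drift that inflates apparent reduction arises when hemin-treated C. albicans pellets are extracted with 40% pyridine. Here you are simply measuring total heme in solution at 20% final pyridine.

Mix as planned, add dithionite and read against a reagent blank. Divide A557 by 34.7 to get millimolar heme in your 1 cm cuvette, then multiply by 100 for the two dilutions. Use that stock concentration to set up Friday's incubations.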